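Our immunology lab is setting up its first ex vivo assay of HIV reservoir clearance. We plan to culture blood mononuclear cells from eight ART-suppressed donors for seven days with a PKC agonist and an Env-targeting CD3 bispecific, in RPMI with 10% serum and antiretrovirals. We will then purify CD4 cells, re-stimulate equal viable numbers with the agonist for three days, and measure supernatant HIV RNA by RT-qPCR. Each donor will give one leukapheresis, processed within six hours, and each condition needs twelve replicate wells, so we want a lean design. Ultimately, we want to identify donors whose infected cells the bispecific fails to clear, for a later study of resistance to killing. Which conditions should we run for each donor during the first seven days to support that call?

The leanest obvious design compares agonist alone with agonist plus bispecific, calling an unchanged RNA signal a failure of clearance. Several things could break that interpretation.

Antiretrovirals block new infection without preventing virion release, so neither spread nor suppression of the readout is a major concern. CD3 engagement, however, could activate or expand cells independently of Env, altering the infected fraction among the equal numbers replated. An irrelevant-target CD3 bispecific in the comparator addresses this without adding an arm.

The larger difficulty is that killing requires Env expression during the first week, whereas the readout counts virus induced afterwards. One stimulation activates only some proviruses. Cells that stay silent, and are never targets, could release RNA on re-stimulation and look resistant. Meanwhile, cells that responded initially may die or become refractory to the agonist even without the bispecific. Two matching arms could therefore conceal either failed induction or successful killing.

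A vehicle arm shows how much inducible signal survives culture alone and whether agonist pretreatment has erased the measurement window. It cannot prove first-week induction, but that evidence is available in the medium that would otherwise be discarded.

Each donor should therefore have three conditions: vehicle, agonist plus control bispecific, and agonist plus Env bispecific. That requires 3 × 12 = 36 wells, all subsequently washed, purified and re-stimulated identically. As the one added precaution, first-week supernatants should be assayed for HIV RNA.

Is it enough for the control bispecific arm to remain quantifiable? If the agonist has already removed or silenced the cells that responded first, the remaining RNA could come mainly from cells that never displayed Env. Even an effective bispecific would leave that signal unchanged, well above the assay floor. A partial drop therefore matters too, and its size cannot be predicted for any donor.

Each donor's re-stimulated RNA should first be compared between the control bispecific and vehicle arms. A drop exceeding replicate variation, under a rule fixed before examining the Env arm, flags that pretreatment has lowered the readout without Env-directed killing. Flagged donors should still be reported, but a lack of further reduction in them is inconclusive.

Failure should be called only in unflagged donors with first-week induction, a control signal high enough to reveal a fall, and a confidence interval for Env versus control bispecific that excludes a prespecified meaningful reduction. Several of the eight may be indeterminate. Confidence is moderate that the remaining calls will be real failures, which could still reflect poor Env recognition or weak effectors rather than resistant target cells.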